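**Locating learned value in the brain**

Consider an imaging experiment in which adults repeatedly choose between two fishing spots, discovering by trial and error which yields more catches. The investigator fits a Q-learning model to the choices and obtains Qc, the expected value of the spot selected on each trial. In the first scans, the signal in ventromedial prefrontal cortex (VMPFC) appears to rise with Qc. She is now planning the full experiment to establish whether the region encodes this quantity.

Measure confidence after each choice, and make it compete with Qc in the same general linear model. Someone who expects a catch also tends to feel sure of the decision. Because VMPFC activity accompanies that feeling, a regression containing only Qc can credit value with an effect of confidence.

Before revealing the catch, obtain a 50–100% judgement that the better spot was chosen. Take Qc from a model that outperforms its rivals and reproduces the learning curves. Alongside response, rating and feedback events, fit:

cue response = b₀ + b₁·z(Qc) + b₂·z(confidence)

Here z denotes standardisation within participant and run, across conditions, which puts the slopes on a common scale. Serial orthogonalisation must be disabled. Within an independently defined VMPFC region, test each slope against zero and their difference by paired t-test. Only a reliable b₁ supports value coding beyond confidence.

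The evidence favouring confidence remains limited. Both signals may coexist, ratings may capture internal value better than fitted models do, and requesting them may alter what the region computes.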